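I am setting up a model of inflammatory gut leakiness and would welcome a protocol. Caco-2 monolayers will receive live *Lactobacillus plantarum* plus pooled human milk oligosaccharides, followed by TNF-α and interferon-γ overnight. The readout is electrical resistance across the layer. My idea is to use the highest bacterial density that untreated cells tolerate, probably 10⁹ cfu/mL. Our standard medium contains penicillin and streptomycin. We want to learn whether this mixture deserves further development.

Choose the density by how well the mixture protects cytokine-treated cells. Tolerance tells you too little: limited evidence suggests that very heavy bacterial loads can leave unchallenged monolayers looking healthy. Yet on T84 cells facing toxin A, *L. rhamnosus* with bovine milk oligosaccharides gives no protection above 10⁷ cfu/mL and its best at a starting 10⁵. Whether your strain, sugars, cells and challenge behave that way is open, so find out as follows.

First, switch to antibiotic-free medium and apply the bacteria directly to the monolayer. In the T84 system, both penicillin–streptomycin and separation from the cells eliminate protection.

Second, make six tenfold inocula, from 10⁴ through 10⁹ cfu/mL, and run each with and without oligosaccharides. The bovine fraction works at 5 mg/mL, which is only a starting point for your material.

Third, read baseline resistance, pretreat, and add cytokines. The toxin schedule is 2 hours of pretreatment and about 20 hours of challenge, leaving unprotected wells at 20% of baseline. Check that your cytokines cause a clear fall overnight.

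Fourth, include cytokine-only wells, oligosaccharides with cytokines, and a positive reference. You can try 20% MRS broth, which protects against toxin A, but verify it here. Check any carried-over broth too, and try washing the bacteria if it protects.

Fifth, plot the percentage of baseline resistance retained against starting density, and select from the mixture's curve. The curve for bacteria alone can point elsewhere, and in the T84 system it peaks a hundred times higher. Yellowed medium is no reason to exclude a dose, because protective cultures there fall to roughly pH 5.

Stay with 10⁹ if it matches the best of the series. Otherwise, confirm the better density and develop the mixture at that dose. Reconsider the sugar concentration or the pairing if every density fails while your reference works.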